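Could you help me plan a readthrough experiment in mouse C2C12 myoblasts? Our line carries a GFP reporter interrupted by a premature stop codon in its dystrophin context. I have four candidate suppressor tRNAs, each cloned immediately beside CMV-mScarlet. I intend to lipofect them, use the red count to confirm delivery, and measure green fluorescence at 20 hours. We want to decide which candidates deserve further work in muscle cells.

Check the vector before rejecting any candidate. In lipofected human A549 cells, a neighboring Pol II marker costs a suppressor tRNA plasmid many of its responding cells. With CMV, the marker count and the brightness of the remaining responders still look normal at 20 hours. The same loss isn't established in myoblasts, so test for it there.

Lipofect each construct beside a version lacking the mScarlet cassette. Use equal plasmid copies, and equalize DNA mass with promoterless filler. At 20 hours, compare green cells as a percentage of all live cells, ignoring the red gate.

You may wonder why a marker would matter. Mutations that abolish expression of an EF1a marker bring back at least some readthrough, so a working cassette contributes. It might pull the plasmid to nuclear sites favoring Pol II, or its expression might compete for cellular resources. You needn't settle that to choose a vector.

If the marked versions lag, first try delivering mScarlet on a second plasmid. Any resource competition would persist, so repeat the comparison to see whether this helps. Then rank your candidates in a format that gives enough green cells.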